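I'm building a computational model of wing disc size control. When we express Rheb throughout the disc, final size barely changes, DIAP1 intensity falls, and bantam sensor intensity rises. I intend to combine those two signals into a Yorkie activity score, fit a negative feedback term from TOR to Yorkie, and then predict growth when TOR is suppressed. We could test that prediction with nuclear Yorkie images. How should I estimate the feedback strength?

First establish whether that feedback exists. Under high TOR, DIAP1 protein and bantam activity can decline while Yorkie activity stays detectably unchanged. Both protect against apoptosis, so your score could be tracking a death-promoting response and fit well to the wrong mechanism.

1. Rebuild the score from transcription. Quantify fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer under normal, high and low TOR. Include Yorkie knockdown to establish that decreases are measurable. At 25°C, ex-lacZ may overlook TOR inhibition that it reveals with stronger GAL4 induction at 29°C.
2. Keep DIAP1 protein and diap1 transcription as separate variables. If only the protein falls, model an effect that bypasses Yorkie.
3. Interpret nuclear signal and S168 phosphorylation only beside the reporters. Suppressing TOR makes Yorkie less phosphorylated and more nuclear in the pouch while reducing its binding and output. Your proposed test could thus appear to confirm a prediction with the wrong sign.
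4. Where measurements disagree, perform Yorkie ChIP with IgG, unrelated-locus and Yorkie-knockdown controls. Budget 150–200 discs per genotype, and expect just two- to threefold enrichment at diap1 normally. Induce TOR inhibition throughout grown discs 8–10 hours before dissection to get enough material. Strong inhibition may remove about half the occupancy.
5. Test whether death explains the unchanged size. Stain Rheb discs for active caspase, then restore DIAP1, bantam or both at levels that cause no overgrowth alone. If death is concealing growth, expect substantial enlargement, up to roughly double with both.

Fit an inhibitory term only if Rheb lowers the reporters, ideally with reduced occupancy and stable unrelated genes. Otherwise, give TOR a growth term and, if step 5 supports it, a separate death term. Keep the latter empirical, because the mechanism is unknown and Yorkie independence rests mostly on qualitative negative evidence. Fit low TOR from its own data.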